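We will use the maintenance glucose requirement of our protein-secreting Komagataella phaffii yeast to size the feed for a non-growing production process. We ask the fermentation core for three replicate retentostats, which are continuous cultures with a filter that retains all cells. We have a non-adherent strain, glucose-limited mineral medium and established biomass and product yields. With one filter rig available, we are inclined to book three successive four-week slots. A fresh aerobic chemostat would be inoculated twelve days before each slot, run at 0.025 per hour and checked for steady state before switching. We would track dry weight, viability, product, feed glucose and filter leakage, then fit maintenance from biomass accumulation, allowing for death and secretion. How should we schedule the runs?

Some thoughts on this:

The twelve-day lead-in deserves the first look, because a glucose-limited chemostat also selects for mutants, including cells that shed the burden of secretion. At 0.025 per hour, 288 hours gives about seven volume changes and ten generations. That is enough to settle the culture, while a variant with a 10% growth advantage would only double its share. Rare variants would stay rare, and growth during retention adds few further generations. Since every slot gets a fresh inoculum, the third run starts no more evolved than the first.

Running in succession also lets the feed differ between replicates. The maintenance estimate scales roughly with glucose supplied per unit of living biomass, so an unnoticed 5% feed error would produce a bias of similar size. You measure feed glucose, however, so such differences enter the calculation. Remaining variation between months belongs in the uncertainty you carry into production anyway.

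The filter offers a surface for growth and could also leak cells or hold back protein. Attached or escaped cells would consume glucose without appearing in your dry weight, inflating apparent maintenance. Your non-adherent strain makes substantial attachment unlikely, and you track leakage. Retained protein could distort the secretion estimate, but pores sized to stop yeast are far wider than a soluble protein, so serious retention would require heavy fouling.

That leaves whether four weeks is long enough. As biomass builds up under constant feed, each cell gets less glucose, and growth slows as supply approaches maintenance demand. You are fitting that bend in the curve, so you do not need a final plateau. Your viability measurements and established yields keep death and secretion from being mistaken for maintenance.

I am fairly confident that none of these effects warrants changing the schedule. Book the three successive four-week slots, start a fresh chemostat twelve days before each, and switch after confirming steady state, as you planned.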